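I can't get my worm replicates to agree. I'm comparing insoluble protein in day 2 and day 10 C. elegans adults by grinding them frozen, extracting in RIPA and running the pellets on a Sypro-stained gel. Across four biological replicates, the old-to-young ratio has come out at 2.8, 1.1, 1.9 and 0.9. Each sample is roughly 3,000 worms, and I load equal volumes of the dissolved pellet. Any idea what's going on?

My best bet is unequal input. Roughly 3,000 worms is a loose measure, protein per worm changes with age, and recovery from grinding varies, so equal pellet volumes carry all of that into your ratio. Run a BCA on the whole homogenate, start every extraction with the same amount of protein at the same concentration, and save an input aliquot. Then load equal pellet volumes, since equalising pellet protein would erase the difference you want.

Next comes inconsistent breakage and extraction, which leaves soluble protein in the pellet and can pull the ratio towards one. Check a little thawed powder under the microscope and grind until no intact worms remain. Remove carcass debris with a brief, gentle spin, then pellet at about 20,000 g for 20 minutes and wash twice in RIPA, resuspending fully. Dissolve in 8 M urea, 2% SDS and 50 mM DTT at room temperature, and process each young and old pair together.

The populations may also differ. Progeny dilute the day 10 sample, while dead worms and bacteria add insoluble material. Use the same sterile strain or FUdR regime throughout, never let plates starve, remove dead animals, and let adults settle through three M9 washes before freezing.

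To tell these apart, run any leftover inputs beside their pellets and recalculate each as pellet signal over input signal, using unsaturated whole lanes. If the ratios converge, it was loading. If they don't, or you have no inputs, split one batch of frozen worms into three and grind and extract each separately. Disagreement there points to the prep, while agreement points to the cultures.

If the ratio ends up consistent but small, cuticle and other normally insoluble proteins may be masking the change. Quantify the bands that change with age, or blot for a known age-dependent aggregator such as KIN-19.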